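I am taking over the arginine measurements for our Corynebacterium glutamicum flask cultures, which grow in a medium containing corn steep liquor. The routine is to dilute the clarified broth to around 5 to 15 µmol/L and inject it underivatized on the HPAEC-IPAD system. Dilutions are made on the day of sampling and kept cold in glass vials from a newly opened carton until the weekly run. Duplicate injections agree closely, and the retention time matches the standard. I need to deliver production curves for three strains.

I should move everything into polypropylene and run stored water blanks before trusting any curve. Arginine is scarcely retained, and unwashed glass adds a peak underneath it that grows from about half a µmol/L to two or three over a cold week. That outweighs any adsorptive loss, escapes fresh standards, and still gives neat duplicates.

Those sizes are only loosely established, so I will inject water from both vial types, fresh and week-old, and express the signal as arginine, b. At concentration C, the bias is about 100 × b/C percent. My 5 µmol/L dilutions need b below 0.25 µmol/L to stay within 5%.

I will verify a quadratic calibration over 1.5–30 µmol/L and repeat standards regularly for electrode drift. I will also run uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery.

Corn steep liquor can itself contribute millimolar false arginine before dilution. Cells appear to consume that interferent, so I cannot subtract a constant. I will check less diluted medium and broth by reversed-phase chromatography with charged aerosol detection, and use that method if the interference is there.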